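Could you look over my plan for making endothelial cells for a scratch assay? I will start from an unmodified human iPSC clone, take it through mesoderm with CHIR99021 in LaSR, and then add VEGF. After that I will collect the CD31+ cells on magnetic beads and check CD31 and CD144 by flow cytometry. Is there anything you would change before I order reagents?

I would question the medium if you were switching on ETV2 directly in a pluripotent clone with many transgene copies. There, plain DMEM/F12 gives purer endothelium than LaSR or mTeSR, and adding insulin reduces purity, though labs' results vary enough that you would need your own comparison of purity and yield.

Your cells are unmodified, however. They reach endothelium through CHIR99021 and VEGF signaling, for which LaSR is an established medium, and the beads will supply the enrichment. Order the LaSR and run the differentiation as planned.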